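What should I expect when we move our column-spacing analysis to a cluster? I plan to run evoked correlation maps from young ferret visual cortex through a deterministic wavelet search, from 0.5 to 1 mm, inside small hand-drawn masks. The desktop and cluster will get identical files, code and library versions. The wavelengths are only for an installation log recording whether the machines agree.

Fitting a period to bounded data that may have none is often risky, because the search names a best value regardless. With broadly correlated cortical maps, it can report a convincing spacing that probably comes from the mask's edge. That could well happen with your files.

To mislead you, though, the number has to be read as evidence about columns, and your log asks only whether two computers perform the same calculation. Whatever the mask contributes on the desktop, it will also contribute on the cluster.

Expect matching wavelengths, apart from a rare near-tie decided differently by rounding. Run the files on both machines, compare the outputs seed by seed, and treat any systematic disagreement as an installation problem. If they match, record a pass.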